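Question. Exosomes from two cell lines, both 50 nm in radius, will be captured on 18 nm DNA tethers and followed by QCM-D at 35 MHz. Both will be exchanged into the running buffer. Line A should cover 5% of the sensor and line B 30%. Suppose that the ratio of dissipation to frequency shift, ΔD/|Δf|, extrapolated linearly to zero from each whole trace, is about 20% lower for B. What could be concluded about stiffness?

Model answer. A viscosity mismatch is the obvious concern, but both samples will be in the running buffer. More important is that a quotient is being compared over very different ranges of its denominator. Division cancels a shared influence only when both signals respond to it proportionally, and any mismatch survives as an apparent effect. In calcium imaging with the dye Fura-2, for instance, two signals can fade at different speeds, so their ratio drifts while calcium stays constant.

Here the shared influence is coverage. For tethered particles, |Δf| is proportional to it, whereas hydrodynamic interactions make ΔD grow roughly as its 0.85 power. Sixfold coverage therefore lowers the ratio by about 24%, and whole-trace intercepts inherit most of that bias. Identical exosomes could give the supposed result, so it doesn't show that B is stiffer.

Because the ratio varies as |Δf|^−0.15, it has no accessible zero-coverage value, and linear extrapolation should be left to directly adsorbed particles. Zero both signals just before capture, bin the binding-phase points, and verify that log ΔD against log |Δf| has a slope near 0.85 for each line. Fit ΔD = a|Δf|^0.85 to both. Only a difference in a that persists over a shared |Δf| window would support a difference in softness.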